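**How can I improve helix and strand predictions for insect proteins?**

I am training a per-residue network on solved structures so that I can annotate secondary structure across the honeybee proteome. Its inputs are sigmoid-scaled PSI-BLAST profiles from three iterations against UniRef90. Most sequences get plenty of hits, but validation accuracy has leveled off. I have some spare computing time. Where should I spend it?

**Best answer**

The tempting move is to add iterations, but that will probably lower your accuracy. Deeper searches bring in remote relatives whose local structure may not match your protein's. Even round 3 can trail a combination of rounds 1 and 2 by a point or two.

Rerun the full sequences with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round` and `-out_ascii_pssm`, allowing thousands of hits. Make sure you get both profiles, and reuse the first if the search converges early. Give each residue both sets of 20 log-odds scores plus its one-hot code, ignoring the percentage columns. Removing the sigmoid may add a little more, because strong scores stay distinguishable. Retrain, and build the bee inputs in the same way.

Not every lab sees a benefit, so spend your spare time checking. Compare the stack with each early round and your current input, with and without the sigmoid, using several seeds and a bootstrap over chains. Then test once on chains under 25% identity to anything used for training or validation.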